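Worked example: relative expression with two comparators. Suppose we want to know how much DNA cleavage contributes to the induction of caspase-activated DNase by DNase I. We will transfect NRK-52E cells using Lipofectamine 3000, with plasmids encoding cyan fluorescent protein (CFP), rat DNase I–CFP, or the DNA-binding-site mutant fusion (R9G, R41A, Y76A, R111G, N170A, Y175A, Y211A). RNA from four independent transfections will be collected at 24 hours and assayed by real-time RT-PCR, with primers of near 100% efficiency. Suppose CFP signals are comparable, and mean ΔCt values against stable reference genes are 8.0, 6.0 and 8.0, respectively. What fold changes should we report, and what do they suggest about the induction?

With near 100% efficiency, each cycle represents a doubling. Native DNase I has a ΔΔCt of −2 against either comparator, while the mutant has a ΔΔCt of zero against CFP.

Cells in all three groups experience lipid exposure, plasmid entry and a similar load of foreign protein. Those making the mutant might also suffer some residual DNA cutting. That would cloud the interpretation if the mutant gave partial induction, which could then reflect either cutting or the protein's presence. Here it matches CFP, so neither produces a detectable response.

Cells making active enzyme accumulate breaks over hours, and some may detach before harvest, leaving survivors mixed with untransfected neighbours. This would tend to shrink the measured induction, so it does not explain away the increase.

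The values to report are fourfold for DNase I–CFP versus CFP, onefold for mutant versus CFP, and fourfold for native versus mutant, all as culture averages at 24 hours. They suggest that essentially all the detectable induction of caspase-activated DNase mRNA depends on DNase I being able to bind and cleave DNA, with no evident contribution from the protein's mere presence.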